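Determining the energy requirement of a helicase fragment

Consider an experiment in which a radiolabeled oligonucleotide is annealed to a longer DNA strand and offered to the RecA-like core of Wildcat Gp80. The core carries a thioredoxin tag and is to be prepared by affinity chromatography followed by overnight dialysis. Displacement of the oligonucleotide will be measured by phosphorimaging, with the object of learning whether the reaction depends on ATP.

Simply withholding ATP is an unreliable test of this preparation. The core can displace strands unaided after overnight dialysis, whereas more extensively dialyzed material requires ATP. Carryover of nucleotide is thought to be responsible. Before attributing such activity to another enzyme or to ATP-independent melting, repeat the dialysis in fresh buffer. An A260/A280 ratio declining from near 1 to near 0.6 gives an approximate measure of progress. Verify protein recovery by 12% SDS-PAGE and repeat the assay at zero and 4 mM ATP. When dependence emerges, adopt the redialyzed material for all subsequent work.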